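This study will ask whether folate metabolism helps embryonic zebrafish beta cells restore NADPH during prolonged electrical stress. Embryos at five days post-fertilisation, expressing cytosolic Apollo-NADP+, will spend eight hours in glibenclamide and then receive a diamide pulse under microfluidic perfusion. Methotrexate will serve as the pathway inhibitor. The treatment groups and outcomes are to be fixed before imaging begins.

The primary comparison will be 50 µM methotrexate against vehicle, each given for only the last of the eight stress hours, with 10 to 15 embryos per group. Giving the inhibitor throughout removes the deficit that late addition reveals, probably because long exposure also keeps NAD kinase from enlarging the NADP+ pool.

Recordings will comprise five minutes of baseline, five of 10 mM diamide and ten of washout. Each phase will be fitted separately, with the recovery endpoint left free. The primary outcome will be the plateau shift in anisotropy, r(20 min) − r(5 min), where a more negative value means less complete NADPH/NADP+ recovery. The secondary outcome will be the time to half of each embryo's own recovery. Late methotrexate lowers the plateau without detectably altering this time, so speed alone would miss its effect.

Controls will include unstressed embryos, an unresponsive sensor and final-hour 200 µM UK5099, which should further slow stressed recovery. Provided absolute baselines and diamide responses are comparable, we will take a lower plateau as evidence of a folate contribution, even with half-time unchanged.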